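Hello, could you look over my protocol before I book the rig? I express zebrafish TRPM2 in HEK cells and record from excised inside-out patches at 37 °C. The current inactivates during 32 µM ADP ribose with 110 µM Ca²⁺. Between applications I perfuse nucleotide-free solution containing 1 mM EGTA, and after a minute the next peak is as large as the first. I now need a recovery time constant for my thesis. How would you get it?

Keep your EGTA wash and vary its length. A stronger chelator is needed when inactivated channels hold Ca²⁺ so tightly that the remaining 1 nM prevents recovery, as appears to happen with human TRPM2. Your peaks return completely, so you do not have that problem.

Inactivate the patch, wash for intervals from about 1 to 60 s, and test with a 1–2 s agonist pulse. Let it recover fully between trials. Divide each test peak by the initial peak and fit an exponential against wash time. Report the plateau and time constant with your wash conditions.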